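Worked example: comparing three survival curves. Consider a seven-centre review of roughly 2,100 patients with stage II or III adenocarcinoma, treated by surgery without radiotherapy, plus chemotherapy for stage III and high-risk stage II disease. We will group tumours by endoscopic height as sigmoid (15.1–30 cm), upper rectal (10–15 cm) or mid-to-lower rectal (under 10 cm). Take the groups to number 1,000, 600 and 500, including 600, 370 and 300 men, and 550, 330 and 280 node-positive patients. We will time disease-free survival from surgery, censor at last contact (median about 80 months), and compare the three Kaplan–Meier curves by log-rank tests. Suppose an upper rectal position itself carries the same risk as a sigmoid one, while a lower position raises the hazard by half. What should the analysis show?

The sigmoid and upper rectal curves should run close together, with the mid-to-lower rectal curve falling clearly below both. The overall log-rank test and both comparisons involving the lowest group should be significant, while upper rectal versus sigmoid should usually not be.

Before attributing that pattern to position, we should ask whether pooling stages II and III could distort it. That would require one group to contain appreciably more advanced disease. Node positivity, which defines stage III, is 55%, 55% and 56% in the three groups. Even if positive nodes tripled the hazard, one extra percentage point would raise a group's average hazard by only about 1%, against the 50% effect of position. Stage mix therefore cannot create or hide the gap. The proportion of men is similarly even, at 60%, 62% and 60%.

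To see the size of the separation, assume for illustration that disease-free survival over the follow-up period is 70% in the two higher groups. A hazard ratio of 1.5 gives 0.70 raised to the power 1.5, or about 59%, in the lowest group. We would then expect roughly 300, 180 and 205 events.

Those counts give a standard error of roughly 0.09 to 0.10 for each pairwise log hazard ratio. Since ln(1.5) is 0.41, the lowest group should lie about four standard errors from either of the others, typically giving p below 0.001. Upper rectal versus sigmoid should give a hazard ratio near 1, with a 95% interval of roughly 0.83 to 1.20, reaching p below 0.05 by chance about one time in twenty.

The analysis should thus show upper rectal tumours behaving like sigmoid tumours, and mid-to-lower rectal tumours doing worse.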